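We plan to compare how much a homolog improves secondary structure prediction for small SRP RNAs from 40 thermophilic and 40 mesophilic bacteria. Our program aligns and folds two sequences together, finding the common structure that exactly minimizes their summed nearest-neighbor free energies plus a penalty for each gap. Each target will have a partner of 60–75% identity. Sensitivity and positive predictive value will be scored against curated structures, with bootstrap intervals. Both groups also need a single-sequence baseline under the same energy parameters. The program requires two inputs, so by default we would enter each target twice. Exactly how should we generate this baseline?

The baseline I want is each target's minimum free energy structure under the same energy model, so I need to work out whether entering a sequence twice returns that or something else.

Let E be the lowest free energy available to the target alone. In any joint solution, each copy has an energy of at least E, and gap penalties can only add to the total, so nothing scores below 2E. Aligning the copies without gaps and giving both the optimal structure achieves exactly 2E. Since the program minimizes exactly, it must reach that score, and it can do so only if each copy is in a minimum free energy structure.

Could the duplicate act as spurious comparative evidence? It might in a method that rewarded conservation or covariation, but this objective has no such term. Doubling the energies would also sharpen a Boltzmann distribution and alter pairing probabilities. Here, however, only the optimum is scored, and multiplying every energy by two leaves the ranking unchanged.

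Ties are possible, but any single-sequence program also has to choose among equally stable structures, so duplication adds no new problem. I also consider that thermophile RNAs tend to be richer in GC and may be predicted with different accuracy under common parameters. That is a real difference in starting performance, which the baseline should retain and against which each target's improvement is measured.

A separate folding program would gain me nothing, and could introduce differences in dangling ends, multibranch loops or loop size limits that would masquerade as an effect of the homolog.

Duplication therefore carries no risk of biasing the baseline under this objective. I would enter each target twice, with the same settings as in the homolog runs, and score one copy's structure against the curated reference.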